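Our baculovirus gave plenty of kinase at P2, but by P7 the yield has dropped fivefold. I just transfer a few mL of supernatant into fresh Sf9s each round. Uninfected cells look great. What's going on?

This is almost certainly the baculovirus passage effect. A few mL of supernatant usually means a high MOI, so defective genomes share cells with intact virus and gradually outcompete it. Variants that have lost your kinase cassette also gain ground, particularly with bacmid-derived viruses. The cells can still look thoroughly infected while making little protein.

Go back to P1 or P2, since further passage is unlikely to rescue P7. Titre it, then infect log-phase Sf9s at about 1.5 to 2 million cells/mL with an MOI of 0.05 to 0.1. For a stock at 10^8 PFU/mL, that is only 100 to 200 µL per 100 mL of culture at the higher density. Harvest at about 72 hours, ideally with viability still above 80%. Make one large working stock, use it at an MOI of 1 to 5 for expression, and stay at P3 or below. Never use an expression culture's supernatant as your next inoculum.

To confirm, titre early and late stocks, infect small cultures at equal MOI and blot whole-cell lysates at 48 and 72 hours. If P7 still makes less kinase, the virus population has changed. If matching the MOI restores yield, you were underdosing with a stock whose titre had fallen. If both are poor, try freshly thawed cells and another medium lot, although your healthy cultures make that less likely.

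If no good early stock remains, transfect fresh cells with PCR-verified bacmid, or repeat your original cotransfection, and you should have P2 again in about two weeks. Plaque purifying and screening clones for expression is the last resort.

Keep the new working stock dark at 4°C, with 2% serum if your medium is serum-free, and retitre after a few months. Freeze single-use aliquots of early virus at -80°C too, so that every future batch starts from the same passage.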